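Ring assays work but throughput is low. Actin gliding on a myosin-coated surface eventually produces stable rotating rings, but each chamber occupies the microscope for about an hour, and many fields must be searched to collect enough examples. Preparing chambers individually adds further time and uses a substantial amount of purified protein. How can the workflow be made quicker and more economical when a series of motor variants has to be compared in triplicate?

First try less actin. If lone filaments curve consistently one way, crowding can make rings late and scarce, apparently by stabilising flow-aligned streams. Titrate around 15 filaments/µm², binding without ATP and washing before adding it. Fast myosins can give rings in about ten minutes, though slow ones may still need an hour or more.

Let the rings develop off the microscope. Make six to eight tape lanes of 3 to 5 µL on one coverslip, load from a common actin mix, wash, add ATP with regeneration and oxygen scavengers, then seal and incubate in the dark. Stagger the starts so that lanes are imaged at equal ages.

Tile a fixed area at 20x or 40x, then record brief movies only where there are rings. Titrate your reference motor once to find the lowest loading that gives full curvature, and use that throughout.

Put the variants and reference on each coverslip, shuffle their positions, and run three independent preparations for the triplicate. A quick sparse gliding check beforehand avoids wasting lanes on inactive protein.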